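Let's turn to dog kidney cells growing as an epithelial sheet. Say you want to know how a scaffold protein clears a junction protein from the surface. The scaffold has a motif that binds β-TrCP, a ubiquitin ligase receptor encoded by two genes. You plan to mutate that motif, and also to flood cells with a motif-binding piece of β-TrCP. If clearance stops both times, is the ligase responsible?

You would have tested one motif twice. Would siRNA decide it? Well, the HIV-1 protein Vpu still counters tetherin after β-TrCP siRNA in human 293T cells, although deleting both genes in 293FT cells makes it about as weak as its motif mutant. Should your scaffold follow that pattern, you could wrongly dismiss the ligase.

Even for Vpu, different labs get different answers, so ask your kidney cells. Delete both genes, restore the receptor, and run normal and mutant scaffolds side by side. Credit the ligase when deletion erases the normal scaffold's advantage and restoration returns it.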